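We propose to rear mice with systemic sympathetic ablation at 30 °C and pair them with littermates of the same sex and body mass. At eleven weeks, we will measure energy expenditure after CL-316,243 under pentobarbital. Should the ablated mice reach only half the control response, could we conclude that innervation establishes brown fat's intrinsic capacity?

**Review.** Body size is the usual objection to such comparisons, but your matching answers it.

My concern is that the intervention is wider than the claim. Disabling a shared system produces several defects, whose sum is easily mistaken for one. Deleting a residue from a protein's docking site can seem to abolish affinity in cells, when it really weakens both docking and the phosphorylation that permits it.

Your ablation deprives the heart and lungs as well as fat, and probably leaves them unable to meet oxygen demand while anesthetized. You would overstate what innervation does for the tissue.

A halved response under pentobarbital is compatible with normal brown fat. Please substitute awake calorimetry at 33 °C, with 90 minutes of acclimation, a saline injection to assess handling, and time to settle before 1 mg/kg subcutaneous CL-316,243. Any claim of an intrinsic defect should also rest on respirometry of freshly digested fat, alongside depot mass and UCP1.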